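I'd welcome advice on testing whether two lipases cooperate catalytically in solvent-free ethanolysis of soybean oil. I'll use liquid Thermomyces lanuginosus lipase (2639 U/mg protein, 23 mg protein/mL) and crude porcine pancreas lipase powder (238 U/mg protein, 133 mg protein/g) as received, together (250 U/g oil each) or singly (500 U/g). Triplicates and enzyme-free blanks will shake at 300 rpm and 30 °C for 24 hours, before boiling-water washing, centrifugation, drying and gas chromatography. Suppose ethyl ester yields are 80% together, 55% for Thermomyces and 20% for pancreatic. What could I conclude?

Equal units hide very unequal materials: each gram of oil receives about 4 µL of Thermomyces solution but 8 mg of pancreatic powder, which is 87% non-protein. In nearly dry oil, that is enough solid to absorb and disperse the liquid enzyme, alter its hydration or protect it from ethanol. Thermomyces alone gets none of this help, and enzyme-free blanks cannot reveal it.

You could therefore conclude that the blend outperforms either preparation, but catalytic cooperation remains unproven. Compare Thermomyces at 250 U/g alone, with active powder, and with powder whose lipase is verifiably inactivated. If inactive powder also gives about 80%, pancreatic catalysis is unnecessary. If only active powder does, cooperation is supported.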